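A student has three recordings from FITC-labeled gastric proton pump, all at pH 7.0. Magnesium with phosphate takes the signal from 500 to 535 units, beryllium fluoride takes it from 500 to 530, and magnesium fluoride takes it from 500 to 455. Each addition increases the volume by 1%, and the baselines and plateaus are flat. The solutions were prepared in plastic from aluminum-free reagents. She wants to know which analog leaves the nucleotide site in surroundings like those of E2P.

Begin with what the detector sees. In a dilute sample, F = k × c × b × q, where k is an instrument constant, c is dye concentration, b is the brightness set by conformation, and q is the fraction of emission surviving nonspecific quenching by the additive.

Dividing plateau by baseline cancels k and gives F₁/F₀ = (V₀/V₁) × (b₁/b₀) × q, where V is volume.

When aluminum fluoride meets FITC, q can fall far below one, and a single trace cannot separate it from b₁/b₀. These solutions contain no aluminum, so that complex cannot form. With pH also constant, take q as one and use the ordinary calculation:

Percent change = 100 × (1.01 × F₁ − F₀)/F₀.

Phosphate gives about +8%, beryllium fluoride about +7%, and magnesium fluoride about −8%. Beryllium fluoride therefore matches E2P, consistent with the actuator domain shielding the dye. The magnesium fluoride decrease is consistent with the actuator and nucleotide domains parting. Because b describes only the dye's surroundings, the conclusion does not extend to the luminal gate.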